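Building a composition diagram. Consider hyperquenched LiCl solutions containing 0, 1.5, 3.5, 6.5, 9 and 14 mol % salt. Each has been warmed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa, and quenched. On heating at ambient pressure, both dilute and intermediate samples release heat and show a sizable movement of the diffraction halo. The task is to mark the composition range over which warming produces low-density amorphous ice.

Marking every sample with a water-like halo shift would make the range too wide. Salt-dominated glass sheds its densification near 140 K and thereby imitates the polyamorphic transition. The boundary belongs where the dense glass loses its separate, lower glass transition.

To find it, record two scans per composition at 30 K/min. End the first just after the exotherm and before crystallization, then anneal near 128 K for 30 minutes and cool for the second.

Count a sample as polyamorphic when the first scan shows a step near 120 K before the exotherm and the second shows a different, often feeble, step. Count it as relaxing when both show one large step near 140 K, like the most concentrated sample. A large second-scan step is insufficient by itself.

Confirm each assignment with patterns about 2 K apart, expecting coexisting halos for polyamorphism and drift for relaxation, although broad halos can conceal coexistence. Label the latter region "continuous relaxation toward the ambient-pressure structure," remembering that a hidden sharp component remains possible.

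Expect a boundary around 5 mol % for this route. That figure is thinly supported and other laboratories' results are mixed, so check it with additional compositions nearby.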